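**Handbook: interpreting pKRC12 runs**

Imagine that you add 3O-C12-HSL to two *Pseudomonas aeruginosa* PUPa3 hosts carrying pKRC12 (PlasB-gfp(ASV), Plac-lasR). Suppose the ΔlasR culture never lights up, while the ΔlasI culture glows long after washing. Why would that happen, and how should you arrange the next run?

In PUPa3, this reporter needs chromosomal LasR and dims over hours. A weak lac promoter or damaged cassette might explain the dependence, but neither is proven. GFP stability may account for some of the lingering glow.

1. Test complementation locally, because labs' results disagree. If you need the deletion, sequence the cassette, then try a promoter validated in your host.
2. Titrate from about 1 nM to at least 10 µM and confirm a plateau, because sensitivity varies.
3. Time recovery after washing, because it depends on dose.
4. Run the experiment in ΔlasI, because its native receptor works.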